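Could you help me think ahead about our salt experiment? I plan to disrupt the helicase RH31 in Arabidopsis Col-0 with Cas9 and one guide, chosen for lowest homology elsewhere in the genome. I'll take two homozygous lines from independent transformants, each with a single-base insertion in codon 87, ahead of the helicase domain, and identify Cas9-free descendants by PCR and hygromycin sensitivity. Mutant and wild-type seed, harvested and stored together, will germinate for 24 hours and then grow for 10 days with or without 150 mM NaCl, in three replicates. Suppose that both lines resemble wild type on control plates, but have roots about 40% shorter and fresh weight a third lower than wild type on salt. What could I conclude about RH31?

A single-base insertion at codon 87 shifts the frame before the helicase domain, so both lines should lack functional RH31. The main alternative is that some other mutation causes the phenotype. Transformation damage or a T-DNA remnant would have to produce the same salt-specific defect in two independent transformants, which is very unlikely. Your lines do share a guide, so they could share an off-target site. However, that site would have to be cut despite its mismatches, be disrupted in both lines, persist through segregation and happen to affect salt tolerance. With a guide chosen for low homology, that is a remote possibility.

The difference could also reflect weak seed or slower establishment. That would need to be substantial to shorten roots by 40%, and should then show on control plates. Your matched seed lots, germination before treatment and normal control growth argue against it.

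You could reasonably conclude that RH31 is needed for normal seedling growth under 150 mM NaCl and contributes positively to salt tolerance, while being largely dispensable for growth under your control conditions. Express this as a genotype-by-treatment interaction for root length and fresh weight. The result would not yet tell you the mechanism, or whether the sensitivity is ionic or osmotic, which an iso-osmotic mannitol or sorbitol comparison would address. Complementation with genomic RH31 would add formal confirmation, but your two lines already support the conclusion well.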